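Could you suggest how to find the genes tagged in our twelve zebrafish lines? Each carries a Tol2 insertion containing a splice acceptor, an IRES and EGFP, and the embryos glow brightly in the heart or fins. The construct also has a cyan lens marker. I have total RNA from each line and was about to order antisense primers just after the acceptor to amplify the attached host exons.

Put all three antisense primers inside the EGFP coding sequence, and use them for 5' RACE. Host exons can splice to a cryptic acceptor just before EGFP, discarding the IRES and your proposed primer sites while the fish still glow. You would then recover nothing, or a rare isoform that appears to vindicate the design.

Counting from the start codon, try positions 200–300 for reverse transcription, 120–180 for outer PCR and 50–100 for inner PCR. Align EGFP with your cyan marker first, and shift the primers to distinguishing sites. If the two are too similar, prepare RNA from tissue without eyes.

Sequence the products, including any that look too small. Follow each sequence upstream from EGFP until it departs from the construct, trim off the construct bases, and map the remainder. The junction should follow a cassette AG and match a host splice donor. Confirm by flanking genomic PCR that the insertion lies downstream in the correct orientation.

Evidence for this bypass is narrow, so your cassette may splice properly. These primer sites survive either way.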